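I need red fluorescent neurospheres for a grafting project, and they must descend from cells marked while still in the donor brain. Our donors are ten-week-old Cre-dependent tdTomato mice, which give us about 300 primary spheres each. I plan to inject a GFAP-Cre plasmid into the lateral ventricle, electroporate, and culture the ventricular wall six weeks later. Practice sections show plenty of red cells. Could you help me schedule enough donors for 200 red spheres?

Change the labeling route before booking donors. Cross your reporter to GFAP-CreERT2 and induce with tamoxifen, accepting that deeper astrocytes will also recombine.

Adult ventricular electroporation mostly reaches the ependymal layer, even with a GFAP promoter. Your current plan would probably deliver the usual 300 spheres per mouse with essentially none red, and waiting eight weeks would not help.

Start with about three induced mice. Fix a minimum sphere diameter before plating, count red spheres above it, and passage some to confirm self-renewal. Divide red full-sized spheres by all full-sized spheres to obtain p. You will need 200/(300 × p) donors, rounded up.

The evidence against electroporation rests on small groups and one protocol, so you could also pilot three electroporated mice, confirming delivery in sections from parallel animals. Keep any red clusters of 5-10 cells out of your graft count, because these stall and disappear on passage. If none of N full-sized spheres is red, p is below roughly 3/N at 95% confidence, ignoring variation between mice. Drop that route instead of adding donors.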